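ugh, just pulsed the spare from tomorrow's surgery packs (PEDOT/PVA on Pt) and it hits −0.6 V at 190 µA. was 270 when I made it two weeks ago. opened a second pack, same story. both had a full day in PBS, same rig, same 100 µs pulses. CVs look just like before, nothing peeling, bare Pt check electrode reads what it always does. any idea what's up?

My bet is drying and sterilisation, assuming the 270 came before both. Ethylene oxide processing can lower PEDOT/PVA's injection limit while slow CVs look unchanged. The mechanism is uncertain, but check two possibilities:

1. Heat or drying may have tightened the PVA so it reswells poorly, slowing ion transport. Soak a spare in 37 °C PBS overnight and retest, though heat-induced crystallisation may not reverse.
2. The resting potential may have shifted negative, leaving less headroom. Check this first by comparing pre-pulse baselines. If it has, retest from the original potential.

A larger instantaneous voltage step means added resistance, so subtract that before applying −0.6 V. An unsterilised sibling would separate processing from ageing.

For tomorrow, keep the remaining packs sealed and use 190 µA as your baseline, with margin because limits are lower in vivo. Recheck polarisation once implanted. If that won't cover your thresholds, switch batches or postpone. For future batches, set the baseline by pulsing after sterilisation and rehydration.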